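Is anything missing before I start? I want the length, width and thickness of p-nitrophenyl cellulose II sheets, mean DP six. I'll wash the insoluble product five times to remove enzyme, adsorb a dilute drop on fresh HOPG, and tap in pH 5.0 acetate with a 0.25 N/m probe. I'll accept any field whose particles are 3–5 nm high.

Best answer: Leftover enzyme is the obvious concern, but five washes should deal with that.

The weaker point is that you use one dimension to vouch for the others. An assembly can look quite different on different supports, perhaps through rearrangement or selective sticking, while its height barely changes.

Dried onto HOPG and rehydrated, this material gives soft discs about 3.5 nm high, with line artefacts and poor tracking, and your dilute drop may do the same. Such discs would pass your test, and you would record unreliable lengths and widths.

Switch to untreated mica, where this material appears as rigid sheets about 4 nm thick. Change the deposition too, as your dilute, wet method hasn't been tested there. Air-dry 60 µL of a 4 mg/mL suspension on 1 cm² of freshly cleaved mica for 16 hours, rinse with deionised water, and add your buffer. Keep the force low, and accept isolated sheets only when trace and retrace match and the outline holds on rescanning.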